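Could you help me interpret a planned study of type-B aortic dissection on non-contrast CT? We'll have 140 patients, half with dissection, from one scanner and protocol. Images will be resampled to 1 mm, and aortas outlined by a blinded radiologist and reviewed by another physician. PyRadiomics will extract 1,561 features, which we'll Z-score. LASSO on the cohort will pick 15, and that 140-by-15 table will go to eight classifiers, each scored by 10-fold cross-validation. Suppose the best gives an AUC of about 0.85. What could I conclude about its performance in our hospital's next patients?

I first want to trace which patients' diagnoses inform each step. LASSO sees all 140 labels while choosing 15 of 1,561 features, so every later test fold has already helped choose its own predictors. Cross-validating the classifiers cannot undo that.

Could the leak be large enough to matter? With 70 patients per group, a useless feature's AUC has a standard error of roughly 0.05. Even allowing for correlation among features, some should reach about 0.62 to 0.65 by chance, and combining 15 selected ones could plausibly give 0.75 or more without real signal. Picking the best of eight classifiers adds further, probably smaller, optimism. Real signal is plausible too, from aortic enlargement or displaced calcification, but this score cannot separate the two.

So I couldn't conclude that your next patients would yield an AUC of 0.85. I'd expect lower, possibly much lower, even on the same scanner. I'd return to the full feature table and use nested cross-validation, with scaling, LASSO, tuning and classifier choice confined to each outer training set. Then I'd freeze the model and test it on consecutive patients with suspected dissection, where the mimics and prevalence reflect actual use.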